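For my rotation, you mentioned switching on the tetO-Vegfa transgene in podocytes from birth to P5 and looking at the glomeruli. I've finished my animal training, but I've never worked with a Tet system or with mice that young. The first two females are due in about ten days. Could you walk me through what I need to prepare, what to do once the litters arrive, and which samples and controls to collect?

Doxycycline activates rtTA in podocytes, which switches on tetO-Vegfa, so only pups with both transgenes respond. I'd dose the pups directly, because milk alone may deliver too little.

1. This week, confirm parental genotypes and protocol coverage, test the genotyping PCRs, and arrange supervised practice in neonatal injection and euthanasia.
2. Prepare sterile doxycycline at 10 mg/mL in saline and freeze aliquots protected from light. Order 625 mg/kg doxycycline chow, but feed ordinary chow until birth to avoid prenatal induction.
3. Check for births each morning, calling that day P0. Rub your gloves in bedding, keep pups warm, and mark them by paw tattoo.
4. At P0, weigh each pup and inject 100 mg/kg intraperitoneally (10 µL/g, 30-gauge or finer needle), watching for leakage. Give the mother doxycycline chow from then until P5. Weigh pups daily, and tell me and the vet about missing milk spots, swelling or stalled growth.
5. Treat whole litters, so single-transgenic littermates control for doxycycline. Give another litter vehicle and ordinary chow to check leak, and aim eventually for five or six pups per group across several litters.
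6. At P5, euthanize by the approved method, usually decapitation. Collect tail for genotyping and bladder urine for albumin and creatinine.
7. Fix one kidney overnight in 4% paraformaldehyde for PAS, nephrin and endomucin staining. Put small cortex pieces from the other in glutaraldehyde for electron microscopy, and freeze the rest.

Confirm induction by Vegfa qPCR before breeding more, since this regimen may not sustain expression in podocytes. If it's weak, check injection technique, then pilot daily injections through P4, starting with 25 mg/kg subcutaneously (2.5 mg/mL, 10 µL/g). If injections prove impractical, try the chow alone or give the mother 2 mg/mL doxycycline in 5% sucrose water, though induction may be too slow or weak. Compare glomeruli at matching depths, since the outer ones are still forming.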